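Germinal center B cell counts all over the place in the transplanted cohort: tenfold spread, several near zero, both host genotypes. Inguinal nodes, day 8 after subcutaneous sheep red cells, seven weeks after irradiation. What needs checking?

Check the injection site first. Near-zero counts in both genotypes make me suspect that antigen reached the inguinal nodes unevenly, since injections high on the flank or back can drain to the axillary and brachial nodes. Sort the results by injector, side and cage. Next time, inject both sides of the tail base with fresh, washed cells from one lot, resuspending before each mouse.

Uneven reconstitution comes a close second, because T cell help is still recovering at seven weeks. Plot your existing germinal center counts against CD4 counts, B cell counts and donor chimerism, if stained. If the failures are short of CD4 cells, wait until 10 to 12 weeks and confirm recovery in blood before immunizing.

Then check sample recovery, as irradiated nodes are small and easily lost in fat. Very few lymphocytes of any kind, or poor viability, suggests a dissection or processing problem, whereas a well-populated node without germinal centers points back to delivery. Germinal center cells die quickly, so keep them cold, stain promptly and use counting beads.

Include a few unirradiated controls in the repeat. If they scatter too, the problem is technical. If you don't specifically need lymph nodes, intraperitoneal immunization with a day 8 spleen readout is usually more consistent.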